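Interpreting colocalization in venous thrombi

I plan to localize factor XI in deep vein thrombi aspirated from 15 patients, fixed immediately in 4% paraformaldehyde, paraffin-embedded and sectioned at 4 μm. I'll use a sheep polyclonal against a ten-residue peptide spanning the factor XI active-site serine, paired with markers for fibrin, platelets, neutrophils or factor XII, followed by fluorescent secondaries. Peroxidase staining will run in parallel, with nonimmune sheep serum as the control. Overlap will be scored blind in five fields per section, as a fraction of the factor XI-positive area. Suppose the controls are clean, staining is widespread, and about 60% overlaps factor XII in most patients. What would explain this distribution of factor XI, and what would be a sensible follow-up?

The obvious reading is that factor XI is distributed throughout the thrombus and gathers with factor XII at sites of contact activation. That is biologically plausible, but it depends on the antibody distinguishing factor XI from its relatives.

This immunogen makes that unlikely. The active-site serine lies in the GDSGGP motif shared by trypsin-like proteases, so about six of the ten residues are common to the family. Prekallikrein, factor XI's closest relative, is nearly identical across this stretch, and factor XII, plasminogen and prothrombin carry the same core. All are more abundant in plasma than factor XI, from roughly tenfold to more than fiftyfold, and paraffin processing and antigen retrieval can expose such linear epitopes. The antibody could therefore produce widespread staining from other proteases and generate overlap by binding factor XII itself.

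Nonimmune serum cannot reveal this, and peroxidase staining uses the same primary antibody. Peptide blocking would abolish both intended and cross-reactive binding.

The sensible follow-up is to restain with an antibody against a distinctive factor XI apple-domain epitope. Validate it against purified prekallikrein, factor XII and plasminogen, and on identically processed clots from normal and factor XI-deficient plasma, with factor XI added back. Then rescore overlap against that expected by chance.

The likeliest explanation for the present pattern is mixed serine protease staining, and the 60% cannot be taken as colocalization of factors XI and XII.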